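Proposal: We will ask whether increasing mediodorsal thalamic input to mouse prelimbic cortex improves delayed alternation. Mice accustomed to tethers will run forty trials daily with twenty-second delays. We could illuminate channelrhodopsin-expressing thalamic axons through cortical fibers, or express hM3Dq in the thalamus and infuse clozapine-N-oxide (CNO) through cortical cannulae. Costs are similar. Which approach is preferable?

Review: Both act on axon endings, but one depolarizes them directly, while the other depends on a signalling chain best characterized elsewhere in the cell. Such chains can have different outcomes in different places. If cortical CNO lowered thalamic release, poorer alternation would be misread as harm from extra input.

Indeed, hM3Dq on terminals can diminish evoked currents, by about a third at rat ventromedial prefrontal synapses in basolateral amygdala slices. Why remains unknown, and other laboratories report mixed effects, so the thalamic outcome is open.

I favor illumination, once you have verified that transmission follows your pulse trains and assessed collateral recruitment. To keep the drug option, first express both proteins for six weeks and measure light-evoked currents in cortical slices before and during 10 μM CNO. Require an increase that channelrhodopsin-only controls lack.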